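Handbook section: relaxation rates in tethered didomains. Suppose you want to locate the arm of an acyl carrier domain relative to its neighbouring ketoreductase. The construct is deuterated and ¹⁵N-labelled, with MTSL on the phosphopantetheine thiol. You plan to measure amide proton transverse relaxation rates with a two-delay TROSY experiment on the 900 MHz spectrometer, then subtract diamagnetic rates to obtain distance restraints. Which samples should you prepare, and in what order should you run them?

The customary choice is a second sample labelled with ATSL, but it can leave you with no unique rate to subtract. On the arm of the carrier protein mACP9, ATSL turns several amide peaks into comparably intense pairs, including those with the largest PREs. The effect requires the acetylated head group and probably reflects two long-lived docked states of the arm. Ascorbate-reduced MTSL at that site gives single peaks near the holo positions. Other constructs could be vulnerable too, so work as follows.

1. Record a ¹H-¹⁵N correlation spectrum of the holo construct without the probe. You need it to judge the reference.
2. Label with a tenfold molar excess of MTSL for 16 hours at 20 °C. Remove free label, which would add relaxation of its own.
3. Collect both delays and all other paramagnetic data now, since the next step quenches the radical.
4. Add a fivefold molar excess of ascorbic acid from a 200 mM stock to the same sample, and incubate for two hours at 25 °C. Never substitute DTT or TCEP, because they release the label.
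5. Recheck the pH, as added acid can move amide peaks. Confirm that bleached peaks have returned and reached a plateau, because leftover radical makes PREs look too small.
6. Overlay the spectrum on the one from step 1 at matched pH and temperature. Accept single, full-strength peaks near their original positions, and reject doubling. This is the decisive check, and it applies to ATSL samples too. Mass spectrometry cannot replace it, since ATSL-loaded mACP9 shows one species of the expected mass. Passing does not establish that the arm moves freely.
7. Repeat the relaxation experiment with identical settings so that the rates are comparable. Calculate Γ₂ = R₂(paramagnetic) − R₂(reduced), and build the didomain restraints from those values.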